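Inspecting deer hides is meant to establish which parasitic worms live under the skin. But skinning sorts them: one Onchocerca species comes away with the hide, while another mostly stays on the carcass and can be missed altogether.

I've also been reading about bacteria on seedling roots. Roots are rinsed before counting, and the thick growth of clumping Bacillus strains washes off, making good colonizers look mediocre. Both methods lose their quarry during a step regarded as mere preparation.

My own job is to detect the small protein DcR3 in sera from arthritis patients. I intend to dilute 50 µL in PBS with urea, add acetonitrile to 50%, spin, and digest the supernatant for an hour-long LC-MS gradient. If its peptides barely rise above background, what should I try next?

I'd be tempted to lengthen the gradient, but I too am splitting a sample and ignoring one side, and no later refinement retrieves what went there. My supernatant is the hide or washed root, and my pellet is the carcass or rinse. I could blame the instrument for DcR3 that I had binned.

I can't simply analyse both sides routinely, as a worm surveyor can, because that brings the albumin back. I need a better split. Limited blot evidence, with no known mechanism, says that PBS makes small proteins precipitate at lower solvent percentages, while water lets them stay dissolved at the 60% needed to clear albumin. So both my diluent and my percentage should change. The urea can go too, since acetonitrile partly unfolds proteins anyway.

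I'll try 50 µL of serum, 50 µL of water and 150 µL of acetonitrile, then blot both fractions of a spiked sample. If DcR3 still sinks, I'll increase the water while holding 60%.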